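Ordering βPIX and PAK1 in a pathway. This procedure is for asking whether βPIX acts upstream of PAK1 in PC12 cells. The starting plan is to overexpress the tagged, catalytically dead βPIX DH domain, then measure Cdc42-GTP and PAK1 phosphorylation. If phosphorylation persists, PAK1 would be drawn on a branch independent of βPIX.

Most people would assume the fragment blocks signalling. In PC12 cells it raises active Cdc42, likely by liberating endogenous exchange factors from myosin II, so persistent phosphorylation cannot establish independence.

1. Transfect and harvest tag-only cells in parallel to provide a baseline.
2. Compare active/total Cdc42 and phosphorylated/total PAK1 against them, since laboratories get different results.
3. Immunoprecipitate native βPIX with an antibody binding outside DH, and compare myosin IIB per βPIX to detect reduced association.
4. Unless the fragment demonstrably lowers Cdc42 activity, do not count it as a block when drawing the pathway.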